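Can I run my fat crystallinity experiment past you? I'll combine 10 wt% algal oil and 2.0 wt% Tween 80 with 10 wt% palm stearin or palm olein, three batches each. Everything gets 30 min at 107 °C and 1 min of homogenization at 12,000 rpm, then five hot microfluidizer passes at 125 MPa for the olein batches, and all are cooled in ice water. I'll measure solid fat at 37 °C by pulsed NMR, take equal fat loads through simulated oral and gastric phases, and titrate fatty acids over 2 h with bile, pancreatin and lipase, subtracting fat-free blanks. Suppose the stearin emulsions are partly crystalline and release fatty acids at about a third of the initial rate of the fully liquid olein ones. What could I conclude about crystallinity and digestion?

Most of the preparation treats the two fats alike. Heating to 107 °C erases crystal memory and may oxidize some algal oil, while Tween 80 both stabilizes droplets and can delay lipase until bile displaces it. Both formulations share these exposures, so they are unlikely to create a threefold difference by themselves. Ice cooling induces crystallization, and NMR at 37 °C measures what survives rewarming.

The microfluidizer, however, is applied only to the olein batches, and it sets the surface area available to lipase. One minute at 12,000 rpm typically leaves droplets of roughly 2 to 20 μm, whereas five passes at 125 MPa with this surfactant should give roughly 0.15 to 0.3 μm. At equal fat load, area varies inversely with diameter, so the olein emulsions would start with around ten to a hundred times more interface. The coarse stearin emulsions would also leave more Tween unadsorbed to compete with bile and lipase. Because Tween-coated droplets generally survive gastric conditions well, the size difference should persist into the intestinal phase.

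Initial lipolysis need not scale exactly with area, particularly if enzyme becomes limiting, but an area difference of only a few fold could explain the whole result. The likely difference is much greater. Even fully liquid droplets prepared by the stearin procedure could digest at a third of the rate, and neither NMR nor fat-free blanks would reveal why.

The result would therefore show only that a coarse, partly crystalline emulsion digests more slowly than a fine, liquid one, with no effect attributable to crystallinity. Both should be microfluidized while fully molten, at roughly 70 to 80 °C, with size distributions matched after cooling and checked after the gastric phase. If the stearin cannot be processed that way, an equally coarse olein emulsion would provide the necessary comparison.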